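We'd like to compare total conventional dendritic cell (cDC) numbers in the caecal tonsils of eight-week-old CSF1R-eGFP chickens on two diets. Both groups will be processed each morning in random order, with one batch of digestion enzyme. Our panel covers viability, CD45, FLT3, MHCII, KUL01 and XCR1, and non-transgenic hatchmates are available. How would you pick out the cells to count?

Day-to-day differences in digestion are the usual fear with gut tissue, but your mixed processing order keeps them from favouring either diet. I would think harder about the transgene, because it invites you to assume that every cell of the intended type expresses it. Genetic tools can skip cells, and a count that presumes full coverage then misreports the population. In mice, a few CD8 T cells escape gene deletion by CD4-Cre. If the mutants decline, those cells can expand and disguise the decline until someone genotypes them.

Your equivalent would be cDCs that fail to glow. A green gate would lower both totals, and if diet affected the reporter, you could mistake that for a change in cell number.

In the spleen at three weeks, around 20% of this line's cDCs are eGFP-negative or low, with surface CSF1R equal to that of the rest. The reason is unknown, and your tissue and age need their own check. Start with every live, CD45-positive singlet, and draw the gate around FLT3-high, XCR1-positive cells. Validate it in tonsil by checking for high MHCII and no KUL01 staining. Then split it by eGFP, using a non-transgenic hatchmate to place the boundary, and keep both parts in each bird's total.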